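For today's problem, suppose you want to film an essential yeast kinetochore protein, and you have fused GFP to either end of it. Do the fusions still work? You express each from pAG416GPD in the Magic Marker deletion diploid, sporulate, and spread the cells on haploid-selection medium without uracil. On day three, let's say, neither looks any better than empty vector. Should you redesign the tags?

Don't order primers yet. These plates can fail to show about a third of genuine rescues. They can miss partial rescue, and they can even miss the untagged yeast gene. Nobody knows why, but tetrad dissection brings those rescues to light.

Take the ordinary heterozygous deletion strain and transform it separately with each fusion, the empty vector and the untagged gene. Grow the transformants overnight without uracil, wash them twice in water, and give them five days in 2% potassium acetate at 1–1.5 OD600 units per mL. Now dissect onto nonselective medium, because you want the wild-type spores to grow too. Keep those plates about a week so that small colonies have time to appear.

What should you see? With empty vector, no tetrad should have more than two survivors. With a working fusion, some will have three or four. Here is the part to remember: three is enough, and little colonies count.

Next, replica-plate onto YPD with G418 and onto 5-FOA. A rescued spore grows on the first, telling you it has the deletion, and fails on the second, telling you it cannot do without the plasmid. If those colonies are consistently smaller than the ones with the untagged gene, your fusion rescues partially.

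To say that a fusion fails, you need both controls to behave, and you need plenty of wild-type spores that grow without uracil, proving that the plasmid is being inherited, with still no rescued deletion spores.

Experience with the plating varies from one lab to another, so test yours alongside. Replate the fusions and controls, adding plates with more cells and more time. If some version matches the tetrads and the untagged gene passes, screen future tags that way and dissect the important negatives. Until then, dissect every negative, and let the spores tell you whether these two tags need redesigning.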